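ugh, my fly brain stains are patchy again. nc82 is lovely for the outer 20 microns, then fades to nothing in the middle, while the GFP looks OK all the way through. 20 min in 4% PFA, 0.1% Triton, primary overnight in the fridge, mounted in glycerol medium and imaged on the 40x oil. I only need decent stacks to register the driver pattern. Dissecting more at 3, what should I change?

Your nc82 most likely isn't reaching the middle. It penetrates slowly because the abundant epitope soaks it up on the way in, and one night in 0.1% Triton is rarely enough. Good GFP at depth argues against the optics being the main problem.

For the 3 o'clock batch, keep the 20 minute fix at room temperature, then wash three times for 15 minutes in PBS with 0.5% Triton. Use that Triton concentration throughout. Block for an hour in 5% normal goat serum, then give the primary two to three days at 4 °C, with nc82 supernatant at about 1:30. Give the secondary two to three days as well, since it has just as far to travel, and wash for at least two hours with several changes after each antibody. Keep everything rocking, with five to ten brains in about 300 µl. While dissecting, strip off the trachea and air sacs, which cause local dark patches and make brains float.

Some fading may also come from using an oil objective in glycerol, especially if nc82 is in the dimmer channel. Let the brains equilibrate in mountant overnight, use spacers so they aren't squashed, and ramp laser power with depth. To check, mount one between two coverslips and image it from both sides. A bright shell around a dark core means penetration, whereas steady dimming away from whichever side faces the objective means optics. You can try that on an existing brain today.

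If it's optical, use a glycerol objective, or post-fix, dehydrate through ethanol, clear in xylene and mount in DPX following the Janelia FlyLight protocol. That needs anti-GFP staining, as it kills native fluorescence. If the core stays dark, try nc82 at 1:10 and start each antibody with four hours at room temperature. For registration, a 20x stack with 1 µm steps is usually plenty, and even staining matters more than brightness.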